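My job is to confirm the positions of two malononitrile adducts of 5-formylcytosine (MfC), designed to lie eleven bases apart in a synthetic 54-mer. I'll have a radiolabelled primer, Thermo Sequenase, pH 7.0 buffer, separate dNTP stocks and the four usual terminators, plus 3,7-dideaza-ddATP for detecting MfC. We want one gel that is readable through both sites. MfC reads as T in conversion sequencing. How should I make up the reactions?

To reach the second site, a strand has to get past the first, where the enzyme has a choice of partners. If one choice leaves the strand slow to continue, I lose some material at every such site, and the losses compound. How often that choice is made depends on the proportions I pipette.

My instinct is to feed a T-like base extra dATP. But Thermo Sequenase inserts G there as well at this pH, and it is known to be the A that makes it pause. Extra dATP would put bands across every lane at the first adduct and dim the ladder at the second. I might report only one.

So I'll favour G, with 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. Each 10 µL gets 3 pmol primer, 4 pmol template and 2 U enzyme, for two hours at 60 °C. The four ordinary tubes get 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP.

Some ddGTP will terminate opposite MfC and make it look like C, so I need a fifth tube with 112.5 µM of the dideaza terminator. Even with dATP lowered, some pausing may survive, so a sixth gets no terminator. I'll call each adduct only where lane five has a strong band beyond that background.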